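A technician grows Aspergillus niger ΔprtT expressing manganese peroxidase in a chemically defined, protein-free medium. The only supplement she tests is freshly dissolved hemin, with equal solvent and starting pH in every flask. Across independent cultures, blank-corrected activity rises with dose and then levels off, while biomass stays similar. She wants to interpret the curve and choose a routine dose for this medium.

**When can a supplement response be mistaken for heme limitation?**

The risk arises with hemoglobin, which also supplies protein. Even in ΔprtT cultures, about 5–7.5 g/L of heme-free soy protein or skim milk can equal its effect, while hemin may be inactive. Serum albumin mimics that effect poorly, so relying on it alone can give heme undeserved credit.

**Does that concern apply to her curve?**

It does not, because she added no protein. Hemin itself raised activity, with solvent, assay background and growth accounted for. The usual interpretation stands: heme supply limits active enzyme production at the lower doses under her conditions. She needs no soy or milk controls to conclude this, and either would make her medium undefined.

**How should she choose the dose?**

She should plot mean activity and its spread against hemin concentration at one harvest time, then take the lowest concentration on the plateau. Hemin does not help in every laboratory, so she should confirm that dose with a fresh stock and recheck it whenever the strain or medium changes.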